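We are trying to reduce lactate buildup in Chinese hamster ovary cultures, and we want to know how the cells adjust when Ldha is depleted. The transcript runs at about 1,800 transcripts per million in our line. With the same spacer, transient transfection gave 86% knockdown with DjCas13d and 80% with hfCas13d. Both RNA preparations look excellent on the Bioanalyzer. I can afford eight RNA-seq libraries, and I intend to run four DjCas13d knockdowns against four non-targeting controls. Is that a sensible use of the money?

The figure that stands out is 1,800 transcripts per million. Binding its target switches Cas13d into cutting bystander RNAs, and a plentiful target switches on more enzyme. At this abundance, DjCas13d can push hundreds of genes up or down, which you could mistake for metabolic adaptation. hfCas13d usually disturbs far fewer, and that is well worth six points of knockdown.

Your Bioanalyzer traces cannot settle the matter, because the distortion can occur without visible rRNA damage. Non-targeting guides leave the enzyme inactive, so they cannot subtract it, and extra replicates only make it more significant.

1. Confirm where Ldha ranks in your baseline data. Treat the top 5% as risky, although no lower level is proven safe.
2. Adopt hfCas13d. If you need deeper depletion, screen more guides. Lowering the DjCas13d dose is no guarantee, since even modest knockdown can come with distortion.
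3. Before sequencing, co-express a fluorescent reporter that your guides do not target. At 24 to 48 hours, divide its signal with the Ldha guide by its signal with the non-targeting guide, separately for each enzyme. A ratio reproducibly below one suggests bystander cutting, although a normal ratio does not prove specificity. Extra bands below the 28S rRNA are another warning.
4. Spend all eight libraries on hfCas13d, four with the Ldha guide and four with the non-targeting guide.
5. In the counts, check whether reporter or Cas13d transcripts fell in the targeted samples. If you later sequence both enzymes at similar knockdown, distrust changes unique to DjCas13d.
6. Confirm key hits with siRNA, because even hfCas13d can cut bystanders when a target is extremely abundant.

This preference rests on a few targets in transfected human and mouse cells, and results from other labs are mixed. Use step 3 to test whether it holds in your hamster line.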